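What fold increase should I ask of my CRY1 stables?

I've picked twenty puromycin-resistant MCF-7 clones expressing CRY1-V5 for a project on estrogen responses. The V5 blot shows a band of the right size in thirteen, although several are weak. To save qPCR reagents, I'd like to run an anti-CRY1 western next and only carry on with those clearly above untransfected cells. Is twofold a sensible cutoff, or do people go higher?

Best answer: Don't use any cutoff, because you could throw away good clones. CRY1 turns down its endogenous gene and the PERs that stabilize it. Total protein may end up below untransfected levels even while mRNA soars and repression strengthens. That outcome is thinly documented, so treat your western as a way to check for it.

Spend the reagents on DBP in all thirteen. Calculate 2^(−ΔΔCt), where ΔΔCt is the clone's DBP-minus-reference Ct difference minus the parental difference, using a nonglycolytic reference. Keep clones that repeatedly fall below your control replicates' range.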